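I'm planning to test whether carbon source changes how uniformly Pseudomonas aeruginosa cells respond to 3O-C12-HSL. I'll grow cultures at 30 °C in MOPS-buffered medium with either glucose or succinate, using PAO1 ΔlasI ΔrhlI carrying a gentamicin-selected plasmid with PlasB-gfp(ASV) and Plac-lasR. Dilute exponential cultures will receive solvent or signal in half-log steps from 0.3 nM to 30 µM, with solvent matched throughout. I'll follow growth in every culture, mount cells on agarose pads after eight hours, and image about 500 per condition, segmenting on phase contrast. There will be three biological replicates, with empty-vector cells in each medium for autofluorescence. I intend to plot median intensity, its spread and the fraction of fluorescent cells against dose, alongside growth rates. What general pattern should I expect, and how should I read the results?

You should most likely see a sigmoidal rise in median fluorescence in both media, with a single population shifting upward and perhaps a dim tail. Deleting lasI removes the signal feedback, and expressing lasR from Plac weakens its native regulation, so a sharp split into on and off cells would be somewhat surprising. I am much less sure which medium will be brighter.

Some possible confounders look minor. Plac is not subject to E. coli-style glucose repression here, MOPS should limit the alkalinization on succinate that would hydrolyze the signal, and segmenting on phase contrast keeps dark cells in the count.

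The larger risk is that a difference in brightness passes for a difference in uniformity. GFP(ASV) intensity reflects synthesis balanced against dilution and proteolysis, and carbon source can alter all three, along with plasmid copy number. If every cell were simply half as bright on succinate, fewer would cross your threshold, suggesting a nonresponding subpopulation. The standard deviation would also shrink, while background noise would inflate the relative spread. Empty-vector cells cannot resolve this, and growth rates account only for dilution, although the curves will show whether either culture has left exponential phase by eight hours. Your dose series can resolve much of it, because simple rescaling preserves both the half-maximal dose and the shape of the log-intensity distribution well above background.

Run the experiment as designed, but judge uniformity by plotting the spread of background-corrected log intensity against each medium's median as a fraction of its own plateau, replicate by replicate, using doses clearly above autofluorescence. If the curves coincide, read differing positive fractions as a change in brightness or sensitivity. If one medium stays broader or shows two peaks at matched induction in all three replicates, conclude that carbon source changes the uniformity of this reporter's response, with plasmid variation still a possible cause.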